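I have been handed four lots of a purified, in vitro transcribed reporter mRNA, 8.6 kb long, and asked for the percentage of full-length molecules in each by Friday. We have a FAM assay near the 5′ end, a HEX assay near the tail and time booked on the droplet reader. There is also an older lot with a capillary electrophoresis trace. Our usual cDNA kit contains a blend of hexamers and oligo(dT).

A quick run with our kit could have me condemning good lots. Hexamers would split each RNA among separate cDNAs, and oligo(dT) products might stop before the 5′ assay. At this length I could miss half the intact molecules or more.

My main decision is therefore to partition the RNA itself and use one-step RT-ddPCR. With two regions on purified synthetic RNA, that can come close to electrophoresis.

I also need to discount unrelated fragments that share a droplet. I will load sparsely and calculate λ = −ln(negative fraction) three times, using FAM-negative, HEX-negative and double-negative droplets. Linked molecules per droplet are λFAM + λHEX − λany. Dividing by λany gives the intact share of detected molecules, and I will state that denominator.

One-step can miss regions too, and nobody knows why labs get different results. I will run the older lot first, alongside a fresh trace. My report will cover only the span between the assays.

If these were overlapping cellular transcripts under 3 kb, I would instead partition cDNA made with SuperScript IV and a single gene-specific 3′ primer.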